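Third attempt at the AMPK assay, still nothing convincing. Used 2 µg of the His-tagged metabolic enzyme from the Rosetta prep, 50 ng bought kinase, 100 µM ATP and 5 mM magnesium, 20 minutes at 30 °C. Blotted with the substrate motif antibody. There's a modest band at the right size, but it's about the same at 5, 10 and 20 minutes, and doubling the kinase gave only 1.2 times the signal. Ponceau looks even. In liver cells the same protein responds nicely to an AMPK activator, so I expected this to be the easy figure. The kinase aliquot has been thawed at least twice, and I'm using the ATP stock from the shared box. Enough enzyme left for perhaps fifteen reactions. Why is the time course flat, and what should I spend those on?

My best bet is that the band is mostly antibody binding to unphosphorylated protein. Motif antibodies can do that with 2 µg in a lane, and it would explain why neither time nor kinase matters much. So would phosphate added by E. coli's own kinases during expression. Tired kinase or ATP could be leaving you little real signal on top. Alternatively, the reaction finishes within five minutes. A no-kinase lane tells you whether the band was there from the start.

Get fresh kinase and ATP, and use 200 µM ATP, 5 mM magnesium, 100 µM AMP and 1 mM DTT. Cut substrate to 1 µg per reaction and load only 100 to 200 ng.

1. Spend four reactions on no kinase, no ATP, complete with fresh reagents, and complete with the old ones. Sample the fresh reaction at 0, 1, 5 and 30 minutes. Test the kinase in parallel on SAMS peptide or an ACC fragment.
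2. If the controls match the complete reaction, the band isn't AMPK's doing. Treat some no-kinase sample with lambda phosphatase. Fading indicates existing phosphate, though a resistant band doesn't exclude it. Run the leftovers on Phos-tag, since the antibody may simply miss your site.
3. If the controls are blank and the signal plateaus early, spend three reactions on 2, 5 and 15 ng kinase.
4. Keep the rest for replicates of the figure.

If demonstrably active AMPK gives no shift, try radiolabelled ATP, which shows only new phosphate, or mass spectrometry of treated and untreated protein. If neither shows an increase, the site may be inaccessible in your prep, or the liver cell response may be indirect.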